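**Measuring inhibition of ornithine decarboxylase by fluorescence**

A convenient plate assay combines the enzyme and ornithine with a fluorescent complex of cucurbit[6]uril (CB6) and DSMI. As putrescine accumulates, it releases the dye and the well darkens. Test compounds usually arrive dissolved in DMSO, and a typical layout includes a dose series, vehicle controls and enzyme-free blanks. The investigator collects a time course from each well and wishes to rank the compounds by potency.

Design the assay so that the reporter meets no more than about 0.005% DMSO. The solvent binds CB6 weakly, but a routine 0.5% is 70 mM, ample to outcompete a micromolar dye. Expect to lose half the signal near 0.056% and about nine tenths at 0.5%. Active and inhibited reactions then look similarly dark, however carefully the vehicle is matched.

These figures have a narrow evidence base and vary with conditions. Establish your own limit by titrating DMSO and measuring the window, which is fluorescence without putrescine minus fluorescence with saturating putrescine.

For continuous recording, use aqueous or highly concentrated stocks. A 20 mM stock supplies 1 µM compound at 0.005% DMSO. Otherwise, incubate without reporter, transfer timed samples into CB6/DSMI and read promptly. The minimum dilution equals the reaction's DMSO percentage divided by your limit. Product is diluted too, so verify sensitivity with standards matched for substrate and solvent.

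Finally, test each compound without enzyme, because it may bind CB6 itself. Once these checks pass, sustained brightness indicates inhibition.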